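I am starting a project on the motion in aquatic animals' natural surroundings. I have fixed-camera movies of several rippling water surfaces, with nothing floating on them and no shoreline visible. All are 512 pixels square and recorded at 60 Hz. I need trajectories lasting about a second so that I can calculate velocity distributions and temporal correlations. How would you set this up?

Your most important choice is a very large tracking window with a single pyramid level. A small window sounds suitably local, but ripples resemble one another and keep changing shape. Even the usual 31 pixels and three levels can yield big spurious steps, which broaden distributions and weaken correlations.

1. Configure a Kanade-Lucas-Tomasi tracker with a 129 × 129 window and one level. It will run more slowly, but match whole groups of ripples close to their previous position.
2. Set the forward-backward tolerance to 8 pixels. At the 0.25 pixels used for solid objects, you may lose most trajectories.
3. Seed minimum-eigenvalue features at many interval midpoints, tracking 32 frames forward and backward.
4. Difference successive positions and subtract the mean velocity across all trajectories. Removing individual means creates artificial anticorrelation at long lags.
5. Watch overlays at window widths of 31, 65 and 129, noting spikes and survival, because this recipe has only been tuned informally.

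Remember that overlapping windows give dependent measurements, fine motion is averaged out, and image velocity may differ from water velocity.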